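A null allele is meant to show you what an animal does without a gene. In flies, a classic null of the receptor Draper leaves neuronal pruning mostly normal, so you'd infer a second receptor. But it still makes some protein, which probably does the work, since a true null disrupts pruning consistently.

Now take malaria. You silence the parasite's genes for the surface protein PfEMP1, and assign whatever antibody still sticks to infected cells to other targets. Gently digest the surface, though, and binding falls further, probably because some PfEMP1 was there all along.

In each case, less has been mistaken for none, and something else gets the credit.

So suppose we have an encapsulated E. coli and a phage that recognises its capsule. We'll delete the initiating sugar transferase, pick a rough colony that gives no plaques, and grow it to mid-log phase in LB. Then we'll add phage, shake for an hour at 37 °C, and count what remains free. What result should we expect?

You may want to say that all the phage stays free, and that any loss reveals another receptor. But our deletion is as unverified as that fly allele, and phage, like antibody, may bind whatever is left. We could see substantial adsorption and invent a receptor to explain it. Nor does the lack of plaques help, because attachment needn't lead to a plaque.

We therefore can't promise zero. In Klebsiella, even ΔwcaJ can retain very large polysaccharide and soak up most phage within the hour, while similar-looking mutants take almost none. The polymer is the likely explanation, but laboratories get mixed results, and you'll have to check E. coli yourselves. Use at least two different capsule mutants, sampled at 10 and 60 minutes beside cell-free tubes. Put polysaccharide from about 10⁹ cells of each on an alcian blue gel. If only those with large polymer keep collecting phage, suspect leftover capsule first.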